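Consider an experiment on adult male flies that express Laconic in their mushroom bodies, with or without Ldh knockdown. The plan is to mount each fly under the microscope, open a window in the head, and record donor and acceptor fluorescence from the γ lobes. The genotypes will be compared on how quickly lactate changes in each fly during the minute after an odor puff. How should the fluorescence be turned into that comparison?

Lactate binding lowers Laconic's FRET, so R = YFP/CFP falls as lactate rises. A rate of change therefore requires successive values of R from one lobe. When only a relative genotype difference is wanted, live imaging is unnecessary, because briefly cold-fixed mushroom bodies retain that difference. Here the quantity is a speed after an odor, and fixed tissue has no time course. Image live as planned, subtract background, and compute [R(t) − R₀]/R₀, where R₀ is the pre-odor mean. Compare the initial slopes between genotypes, reading a negative slope as rising lactate.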